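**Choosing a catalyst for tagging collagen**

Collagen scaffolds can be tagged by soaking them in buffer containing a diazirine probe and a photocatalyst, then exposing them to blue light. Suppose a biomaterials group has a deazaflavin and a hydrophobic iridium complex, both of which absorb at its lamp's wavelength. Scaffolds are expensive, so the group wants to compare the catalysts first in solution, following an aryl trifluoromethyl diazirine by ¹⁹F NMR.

The most consequential choice is the solvent. A common 1:1 DMSO/water mixture looks well controlled and dissolves the iridium complex. However, irradiated deazaflavin reacts with DMSO, producing dimethyl sulfone and shortening its own life. A reaction that would finish within minutes in buffer may remain incomplete at several times that exposure. Deazaflavin should therefore meet only the DMSO in the stock solutions.

1. Place 980 µL of phosphate-buffered saline, pH 7.4, in each vial. Add 10 µL of 10 mM diazirine, followed by 10 µL of 1 mM deazaflavin, both in DMSO. The final DMSO content is 2%.
2. Prepare the iridium samples at the same concentrations in 1:1 DMSO/water, since buffer alone could understate their activity. If material allows, also test each catalyst in the other medium.
3. Seal and sparge with argon for 10 minutes. Oxygen quenches the catalyst's triplet state and forms singlet oxygen, which is implicated in its degradation.
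4. Illuminate separate vials at 450 nm for 1, 2, 5 and 15 minutes, keeping a matching control dark. Early points distinguish catalysts that both eventually finish.
5. Add 4-(trifluoromethyl)benzoic acid to 100 µM and acquire ¹⁹F spectra. This standard appears near −61.4 ppm, the diazirine near −64.2 ppm and the alcohol product near −76.6 ppm.
6. Divide the diazirine integral by the standard integral to obtain R, and do likewise for the dark control to obtain R₀. Percentage conversion equals 100 × (1 − R/R₀).
7. If conversion levels off early, compare the catalyst's absorption before and after illumination, and look for dimethyl sulfone near 3.1 ppm in the ¹H spectrum.

Give the buffer results priority, and confirm them on collagen in aerated buffer, because equal conversion need not mean equal tagging. The size of the solvent effect rests on little evidence, and no DMSO threshold is established. Check any higher percentage against the 2% condition.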